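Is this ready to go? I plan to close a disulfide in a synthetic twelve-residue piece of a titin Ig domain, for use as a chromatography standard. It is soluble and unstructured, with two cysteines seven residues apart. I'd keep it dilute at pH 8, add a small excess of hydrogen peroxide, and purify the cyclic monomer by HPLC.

Best answer: With any added reagent, ask whether something stands in its way, since sheltered targets respond weakly. Antibiotics can look useless against biofilm in implanted catheter pieces, probably because plugs of tissue block entry. Whole titin domains raise that concern too: their buried cysteines mostly resist days of peroxide, probably shielded by the fold, which is why people add 1 mM CuCl₂ to oxidize them overnight.

Shielding takes a packed core, though, and an unstructured twelve-residue peptide has none. Wherever those cysteines sat in the parent domain, they are now bathed in solvent, where peroxide works well. Go ahead with peroxide alone and purify as planned.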